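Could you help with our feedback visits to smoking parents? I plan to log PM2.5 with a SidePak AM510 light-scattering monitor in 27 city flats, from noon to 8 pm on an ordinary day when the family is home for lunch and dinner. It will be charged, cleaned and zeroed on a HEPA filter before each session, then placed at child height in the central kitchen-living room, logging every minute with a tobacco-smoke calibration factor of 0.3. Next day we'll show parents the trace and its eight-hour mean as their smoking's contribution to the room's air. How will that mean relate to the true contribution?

I'll start with what the SidePak senses, which is light scattered by fine particles of any origin. The factor of 0.3 converts that signal to mass on the assumption that it is tobacco smoke, but it does nothing to select tobacco smoke. Cleaning and HEPA zeroing remove instrument offset while leaving the room's background in the reading.

So what would I see in an identical flat where nobody smoked? The monitor sits in the kitchen-living room through lunch and dinner, and frying, grilling or toasting can produce peaks of tens to hundreds of µg/m³ that decay over an hour or more, much like cigarette peaks. Could that be small enough to ignore? As a rough illustration, two meals each adding an average of 80 µg/m³ to the display for an hour would add 20 to the eight-hour mean. A few cigarettes indoors might contribute roughly 20 to 50, so the two are comparable. Smoking could dominate in a heavy-smoking home, but cooking could supply most of the signal where parents smoke on the balcony.

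City air leaking indoors adds a steadier background, perhaps 5 to 15 µg/m³ as displayed, and more on polluted days. That is usually the smaller error, but it pushes in the same direction.

I therefore expect the mean to overstate smoking's contribution during those hours, by an amount that varies between flats and could be severalfold in some. I would present it as approximate fine-particle exposure from all sources. To estimate smoking's share, I would have families record the times of cigarettes, cooking and candles, subtract the baseline, and attribute only the peaks that clearly follow smoking, marking overlaps as unresolved. A comparison day with similar meals and no indoor smoking would help, and airborne nicotine would give tobacco-specific confirmation. Otherwise, parents could stop smoking indoors, still see large peaks, and decide that it made no difference.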